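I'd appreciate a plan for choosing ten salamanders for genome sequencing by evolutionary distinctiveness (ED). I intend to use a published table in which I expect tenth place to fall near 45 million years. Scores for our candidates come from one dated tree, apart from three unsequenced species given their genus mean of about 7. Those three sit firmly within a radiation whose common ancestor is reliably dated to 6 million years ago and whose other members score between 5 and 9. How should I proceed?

You can rank the published scores as they stand.

A table that mixes calculated and imputed scores needs more work when an imputed species could plausibly cross the cutoff in either direction. Imputation can run high or low depending on the method, and results differ between labs, so it is worth checking against your own candidates. Here the age of that radiation completes the check.

Fair-proportion ED is Σ(L/n) from root to tip, where L is branch length and n is the number of species descending from the branch. Branches inside a radiation 6 million years old can contribute at most 6 million years to any member. The deeper branches contribute the same amount to every member, and that amount cannot exceed 5, the lowest member's whole score. Your three species therefore cannot score above about 11, wherever they belong within the group. That is nowhere near 45.

Here is the plan.

1. Match your candidate names to the table, so that synonyms don't cause a species to be dropped or counted twice.
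2. Copy the published ED for every candidate from the same version of the table, keeping the three genus means as given.
3. Sort all candidates together from highest to lowest.
4. Take the first ten and record the score at tenth place. Break any exact tie by a rule chosen beforehand, such as tissue availability.
5. In your methods, cite the table and state that three scores were imputed, with an upper bound far below the cutoff.

Building new trees to place those three would take time and could not bring any of them onto the list. Go ahead with the published top ten and begin requesting tissue.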